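Fluorescent reporters are meant to show whether one yeast cell can answer mating pheromone and osmotic stress at once. I read that pheromone plus sorbitol kills many cells, for unknown reasons. The corpses can glow red, as though they had chosen just one response.

Similarly, a toxic protein delivered to neurons by a vector can turn up in their targets, apparently by spreading. Possibly the dying terminals just leak vector. Both treatments harm the cells being watched, and the harm resembles a finding.

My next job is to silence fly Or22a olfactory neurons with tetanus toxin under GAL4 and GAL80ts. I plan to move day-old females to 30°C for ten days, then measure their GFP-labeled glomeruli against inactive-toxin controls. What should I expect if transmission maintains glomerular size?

I too would be dosing, hard and long, the very cells I measure, and injury builds with exposure. My damaged axons would correspond to the red yeast. My inactive toxin would miss them, since it neither silences nor injures. So I should probably expect smaller glomeruli whether or not transmission matters.

Tetanus toxin can damage these axons, especially in young adults and at high expression, so temperature is a dose to minimize. I'll keep the flies at 17°C until about eight days after eclosion, give both genotypes four days at 27.5°C, and dissect around day 12. That only limits damage, so before measuring volumes I'll score axons blind for beading, fragmentation and loss, and confirm the block by imaging projection neuron odor responses.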